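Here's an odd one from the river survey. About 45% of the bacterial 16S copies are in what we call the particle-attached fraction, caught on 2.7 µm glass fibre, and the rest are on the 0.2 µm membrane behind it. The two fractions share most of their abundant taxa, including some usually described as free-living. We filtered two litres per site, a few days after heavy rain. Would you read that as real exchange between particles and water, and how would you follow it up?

I'd suspect filtration carryover first. Glass fibre is a depth filter that traps some free cells even when clean, and two litres of silty water can clog it enough to catch many more. That would explain both the shared taxa and a high attached share.

The rain may also have washed similar soil and sediment bacteria into both fractions, and attached taxa often carry more 16S copies per cell. Exchange is plausible, but overlap alone can't demonstrate it.

The quickest test is to filter 50, 250, 500 and 2,000 ml from one well mixed sample in triplicate, through both your glass fibre and 3 µm polycarbonate, with 0.2 µm membranes behind. Keep the vacuum below about 150 mbar. If the attached share and the overlap rise with volume, clogging is contributing. Also pass some 3 µm filtrate through fresh glass fibre to estimate how many free cells it retains, and check with DAPI staining whether cells in the raw water actually sit on particles.

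For the survey, switch to polycarbonate, stop before the flow slows, and repeat at baseflow with turbidity readings. If the overlap persists, test exchange by incubating washed particles in 0.2 µm filtered river water, and sterile particles in 3 µm filtrate. Your existing data remain usable as operational size fractions, or summed as whole-water totals.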